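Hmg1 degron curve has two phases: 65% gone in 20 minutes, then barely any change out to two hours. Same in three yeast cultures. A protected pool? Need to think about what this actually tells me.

A protected pool is plausible, but so far I only know that 35% of the signal persists. Hmg1 is normally fairly stable, so unchanged synthesis shouldn't support such a high plateau after so fast a drop.

First I need to know that the remainder is intact Hmg1 in every cell. A western with an untagged control and a dilution series will expose background or cleaved tag, and flow or imaging will show whether a third of the cells simply aren't responding. Those would call for quantifying only the full-length band, or recloning with integrated TIR1, respectively.

If it's intact and uniform, poor access is a good candidate. Hmg1 is concentrated in the nuclear envelope and forms stacked membranes when overexpressed, and a nuclear TIR1 would miss molecules facing the cytosol. Too much TIR1 can also leave some targets incompletely degraded, possibly by occupying target and ubiquitin ligase separately instead of bridging them. Next comes increased synthesis, since Hmg1 translation rises when mevalonate runs short. Fading degradation activity is less likely this early.

To separate these, I'll split a culture at 40 minutes into no addition, fresh auxin and 100 µg/mL cycloheximide, then sample for an hour, alongside cycloheximide without auxin. A fall with cycloheximide means resynthesis, so I'd add a repressible promoter. A fall with fresh auxin means dosing. No change supports protection, and I'd check TIR1 for an NLS. This won't exclude excess receptor, so if TIR1 is under the very strong TDH3 (GPD) promoter, I'd repeat the curve with the moderate ADH1 before calling the pool protected or changing HMG1's promoter.

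Before interpreting any phenotype, I also need to account for Hmg2, which still supplies mevalonate.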